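**Avoid blind patches in intact-skull windows**

In mouse intact-skull windows spanning both hemispheres, a single layer of cyanoacrylate or Metabond-like methacrylate, coverslipped while wet, leaves permanent blind patches. Each obscured pixel costs you data and, in interhemispheric connectivity analysis, the correlation with its mirror partner.

Use Norland Optical Adhesive 61 (NOA61) instead. It leaves fewer artifacts at surgery. It also shows more surface vessels, both initially and at two weeks. One possible explanation, not yet established, is that it stays liquid until exposed to ultraviolet light, giving you time to remove defects. Alternatively, the other adhesives may cure unevenly as one wet layer under glass, so thin coats might work as well as switching.

For surface vessel imaging, apply NOA61 to clean, dry bone without chemical pretreatment. Put a little in the center, remove bubbles, and lower a 10 mm coverslip, 0.13–0.16 mm thick. Fill from the edges. NOA61 bubbles easily and curing makes bubbles permanent, so inspect under magnification and remove any that remain. Shield the eyes and cure at 310–330 nm for two to five minutes, until solid. Avoid prolonged exposure, since curing can generate heat.

These windows stay usable for four weeks of intrinsic-signal and laser speckle imaging in awake mice aged 8–16 weeks, though they may cloud mildly after two weeks. Performance isn't established for longer use, older skulls, calcium or two-photon imaging, or connectivity mapping and optogenetics with NOA61 alone.

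Layered cyanoacrylate and genuine Metabond can stay clear for months, and NOA61 isn't shown to beat either, although Metabond can also leave patches. An existing single-layer cyanoacrylate window is adequate for about four weeks when its patches, which form mostly near the edges, miss every region you analyze, including mirror partners.

Results differ between labs, so check the benefit in yours. On fresh surplus cadavers, build about three full-size windows with NOA61 and three your usual way. After an hour, score the obscured fraction under magnification, blind to method. Trust only differences larger than the spread within each method. This shows which leaves fewer patches, but not why. If both are very patchy, revisit skull preparation and bubble removal. Dead bone may behave differently, so confirm clarity weekly in your first live mice.

If your usual windows stay uniformly clear in live mice, keep your method. Otherwise, build new windows with NOA61.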